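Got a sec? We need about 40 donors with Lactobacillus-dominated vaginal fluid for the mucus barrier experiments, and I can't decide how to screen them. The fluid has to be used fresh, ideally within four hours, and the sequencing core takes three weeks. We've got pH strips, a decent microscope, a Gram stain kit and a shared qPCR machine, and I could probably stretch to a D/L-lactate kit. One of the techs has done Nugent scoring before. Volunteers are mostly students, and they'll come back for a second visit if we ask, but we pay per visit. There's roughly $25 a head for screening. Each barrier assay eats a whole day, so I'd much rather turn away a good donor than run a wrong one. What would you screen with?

I'd use pH followed by a Gram stain, then repeat both on the sample you actually assay. That takes about half an hour and costs a few dollars.

At the first visit, use narrow-range strips on undiluted fluid and accept pH 4.2 or below. Then require Nugent 0–1, with plenty of large Gram-positive rods, no clue cells or yeast, and few neutrophils. Have your tech record rods and cocci separately and reject slides rich in cocci. The score ignores them, and the rare communities dominated by Enterococcus or Staphylococcus often score 0–3, sometimes with a low pH too. Those strict cutoffs will lose some good donors, which is the trade you want. Ask about recent antibiotics when booking, and avoid menses and sex or vaginal products within 48 hours.

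The main blind spot is L. iners, which can pass both tests but is associated with weaker particle trapping than L. crispatus. If that matters for your experiment, spend the remaining budget on batched qPCR for both species and recall the crispatus-dominant donors within a week or two. D-lactate is a reasonable alternative, since L. iners makes essentially none, but you'd need to establish a cutoff.

If any Lactobacillus will do, skip qPCR and collect fluid at the first visit whenever you have an assay slot free, saving a payment. Either way, freeze an aliquot of every assayed sample to confirm dominance by sequencing afterwards. Plan on screening roughly 100 volunteers, more for crispatus only, and adjust after the first 20.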